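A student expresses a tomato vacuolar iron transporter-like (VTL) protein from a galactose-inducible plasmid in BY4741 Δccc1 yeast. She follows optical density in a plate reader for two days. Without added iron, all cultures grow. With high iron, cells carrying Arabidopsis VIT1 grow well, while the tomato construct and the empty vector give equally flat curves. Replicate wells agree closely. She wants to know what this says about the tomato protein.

**1. The host is BY4741. Why does that matter?**

Genetic background can decide whether a VTL rescues Δccc1. A protein that restores some growth in DY150, a W303 derivative, may restore none in BY4741. A plate reader still measures growth, so its precision does not remove this risk.

**2. Do the replicates and VIT1 make the negative trustworthy?**

They do not. Every well shares the same background, and rescue by VIT1 does not guarantee that weaker activity would show. For now, she should write, "The protein did not complement in BY4741, which is inconclusive because VTL rescue can depend on background."

**3. What should she do next?**

Before changing anything else, she should put the candidate, VIT1 and empty vector into DY150 Δccc1, and empty vector into its parent. At an iron concentration that separates the controls, she should compare the candidate's curve with the empty-vector mutant's. Evidence for the strain effect is limited, so running both backgrounds together is a useful check for her own protein.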